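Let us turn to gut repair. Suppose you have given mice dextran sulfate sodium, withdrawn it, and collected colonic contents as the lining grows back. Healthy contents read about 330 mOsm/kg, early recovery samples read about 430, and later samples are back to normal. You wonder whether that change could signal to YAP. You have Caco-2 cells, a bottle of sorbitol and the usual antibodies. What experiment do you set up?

The decision that matters most is a subtraction. Take 330 from 430 and you have 100 mOsm/kg. Each millimolar of sorbitol supplies about one of those units, so your dose is 0.1 M.

You might want to borrow the familiar 0.2 to 0.5 M, thinking it gives the same answer more clearly. But those doses activate LATS and raise inhibitory YAP phosphorylation. At 0.1 M, phosphorylation falls, because OXSR1, a kinase downstream of the osmosensor WNK, restrains the Hippo kinases through RhoB and F-actin. Borrow the dose and you can get the biology backwards.

So make 1 M sorbitol in medium and add 222 µL to a well holding 2 mL. Give the control 222 µL of plain medium. Lyse after 20 minutes and blot for phospho-S127, phospho-S381 and total YAP. You expect both phosphorylation ratios to drop. In parallel wells, look for increased CTGF and CYR61 transcripts to confirm activation. And if the change is faint? Repeat it, but leave the dose alone, because doubling it may flip the result.

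Next, find where your cells switch. Run 0, 0.05, 0.1, 0.2 and 0.4 M at one density and one time point. The top dose is your contrast and should push phosphorylation up. Vary time afterwards, separately.

Then test the mechanism. Knocking out OXSR1 should remove both the drop and the gene induction. Knocking down NLK should spare the drop, even though NLK can briefly send YAP into the nucleus under severe stress.

Please treat these checks seriously. The evidence is thin, other laboratories have had mixed results, and the crossover, probably between 0.1 and 0.2 M, is unmapped. Repeat the series for primary epithelium, another solute or a longer exposure. And remember that in the animal, the link between luminal osmolality and pathway activation is still a correlation.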